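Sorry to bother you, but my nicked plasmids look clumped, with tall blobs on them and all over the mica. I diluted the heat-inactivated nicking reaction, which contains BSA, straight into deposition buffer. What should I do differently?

Clean up the DNA before depositing it. The blobs are most likely BSA and nicking enzyme, since heat inactivation leaves the protein in the tube and can aggregate it, and it then sticks to both DNA and mica.

Put the reaction through a PCR cleanup column, add an extra wash and a dry spin, and elute in 20 to 30 µl of 10 mM Tris, pH 8. For plasmids above about 10 kb, use magnetic beads or phenol-chloroform extraction and ethanol precipitation. Remeasure the concentration, then dilute to about 0.5 to 1 ng/µl in 10 mM HEPES, pH 7.5, with 5 to 10 mM MgCl2. For imaging in air, leave 20 µl on freshly cleaved mica for two to five minutes, rinse with ultrapure water and dry gently.

Prepare a buffer-only disc alongside it. If that has blobs too, remake and filter the buffer and check your rinse water. If only the DNA sample does, treat it with about 0.1 mg/ml proteinase K for 30 minutes at 50 °C and purify again. Clean but overlapping molecules just need more dilution.

Next time, skip the heating and purify straight after nicking, starting with about a microgram to allow for losses. Run a little on a gel beside untreated plasmid to confirm recovery and complete nicking.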